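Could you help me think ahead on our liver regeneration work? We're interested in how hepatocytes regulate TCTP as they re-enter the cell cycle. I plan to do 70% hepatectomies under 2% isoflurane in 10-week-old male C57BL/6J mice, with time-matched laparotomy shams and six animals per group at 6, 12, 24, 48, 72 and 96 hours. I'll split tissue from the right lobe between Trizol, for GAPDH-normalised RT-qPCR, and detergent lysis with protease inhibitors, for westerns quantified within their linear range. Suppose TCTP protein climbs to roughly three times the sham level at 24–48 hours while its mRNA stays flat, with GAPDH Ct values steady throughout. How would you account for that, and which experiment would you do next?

A threefold protein rise without more mRNA implies either more translation per transcript or slower protein loss, provided the two measurements are comparable.

Normalisation is the first thing I would consider, since a rising reference could conceal TCTP induction. GAPDH would need to rise about threefold, shifting its Ct by roughly 1.6 cycles, and your steady values at equal RNA input argue against that. Total RNA per hepatocyte does increase during regeneration, but so does total protein, so cell growth is unlikely to explain the gap. A missed transcriptional burst is also unlikely, because it would have to fall between your samples yet sustain a protein peak at 24–48 hours. Infiltrating cells contribute too little of the liver's protein to be a likely source.

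I would read this as post-transcriptional regulation, most likely increased translation. TCTP mRNA has a 5′ terminal oligopyrimidine tract and responds to mTORC1 signalling, which is activated after hepatectomy. Stabilisation of the protein remains possible.

Next, I would run polysome profiles on regenerating and sham liver at 12 and 24 hours, while the protein is accumulating. Snap-freeze the tissue, lyse it with cycloheximide and RNase inhibitor, and measure TCTP and GAPDH mRNA across the fractions using a spike-in. A shift of TCTP from free and monosomal fractions into polysomes would support translational recruitment, and you could then test mTOR dependence. If its distribution is unchanged, measure synthesis and turnover by isotope labelling.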